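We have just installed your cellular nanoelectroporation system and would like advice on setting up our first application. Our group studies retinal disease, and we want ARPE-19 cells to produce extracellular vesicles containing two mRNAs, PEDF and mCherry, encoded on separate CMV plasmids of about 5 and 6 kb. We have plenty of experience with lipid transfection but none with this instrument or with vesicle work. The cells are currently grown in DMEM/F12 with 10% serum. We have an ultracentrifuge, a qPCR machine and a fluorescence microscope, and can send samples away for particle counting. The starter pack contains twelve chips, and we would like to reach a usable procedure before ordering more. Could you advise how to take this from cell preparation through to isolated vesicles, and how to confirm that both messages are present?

I'd optimise delivery with mCherry first, then make vesicles. Allow four chips for pulse settings, two for refinement and harvest timing, three for replicate production, one for a control pulsed without DNA, and two spares.

- Seed low-passage cells to reach 80 to 90% confluence overnight. Contact with the pores matters, so coat with fibronectin if attachment is poor.
- Mix endotoxin-free plasmids equimolarly, about 5:6 by mass for the smaller and larger. Around 100 ng/µL total is a reasonable starting point unless the chip instructions differ.
- Test four voltages spanning the manual's range, holding pulse length and number constant. The right voltage depends on chip geometry, so I can't specify it without the model. Remove bubbles, which block delivery. At 24 hours, choose the best mCherry expression with at least 85 to 90% viability.
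- For production, rinse well and use serum-free DMEM/F12, since serum brings its own vesicles. Use EV-depleted serum if the cells suffer.
- Start with a harvest covering 0 to 16 hours after pulsing. Vesicle mRNA can peak around 8 hours, before particle release does, then fall while the cells stay bright. ARPE-19 timing may differ, so on the refinement chips collect and replace the medium every 4 hours to 32 hours, measuring both mRNAs and particles. End production harvests when further intervals add many particles but few copies.
- Spin at 300 g for 10 minutes, 2,000 g for 20 minutes and 100,000 g for 90 minutes, all at 4 °C. Wash once and resuspend in 50 to 100 µL PBS. Mark the tube, as the pellet will probably be invisible. Freeze aliquots at −80 °C, including one for counting.

To confirm both messages, extract with glycogen carrier, treat with DNase and run RT-qPCR against standard curves. Include no-RT controls, because leftover plasmid is the main false positive. ARPE-19 cells make PEDF naturally, so use a vector-specific assay and compare with your control chip. Signal that survives RNase alone but disappears with RNase plus Triton X-100 indicates enclosed RNA.

This shows that both messages are in the preparation, while proving they share a vesicle requires single-vesicle imaging. If one is scarce, increase its plasmid's share. If both are low despite bright cells, pool the best-loaded harvests before spending more chips.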